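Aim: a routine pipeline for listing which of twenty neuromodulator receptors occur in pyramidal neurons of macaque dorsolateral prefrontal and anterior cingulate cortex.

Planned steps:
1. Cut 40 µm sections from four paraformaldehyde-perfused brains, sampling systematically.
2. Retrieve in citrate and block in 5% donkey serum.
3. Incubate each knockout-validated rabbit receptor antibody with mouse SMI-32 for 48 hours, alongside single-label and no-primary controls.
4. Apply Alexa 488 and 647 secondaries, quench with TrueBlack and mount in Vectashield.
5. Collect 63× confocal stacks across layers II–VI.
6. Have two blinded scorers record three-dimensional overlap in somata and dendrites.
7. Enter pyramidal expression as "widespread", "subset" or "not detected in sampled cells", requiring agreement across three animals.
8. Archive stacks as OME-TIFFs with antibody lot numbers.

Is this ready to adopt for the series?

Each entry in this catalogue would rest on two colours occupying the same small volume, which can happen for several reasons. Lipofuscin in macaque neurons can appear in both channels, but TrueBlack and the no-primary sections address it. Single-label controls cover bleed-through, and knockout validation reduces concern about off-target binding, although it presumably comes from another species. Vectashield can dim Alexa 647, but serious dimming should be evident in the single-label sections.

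Suppose, then, that both colours really are in one cell. What makes that cell pyramidal? The pipeline relies on SMI-32 alone, and even scores dendrites without finding their somata. Most SMI-32-positive cells are pyramidal, but a "subset" entry could consist wholly of the exceptions. Whether exceptions exist cannot be worked out from principle. It has been found experimentally with this antibody in macaque prefrontal and cingulate cortex that it also labels some large multipolar neurons. They are probably interneurons, though the evidence is qualitative and their frequency is unknown.

If nothing changed, a receptor confined to interneurons could show a scattering of large cells with convincing dendritic overlap, while the obvious pyramidal neurons around them stayed negative. Both scorers would record it, it would recur across animals, and the controls would be clean. You would enter "subset" and might infer a specialised class of large pyramidal neurons, when no pyramidal cell carried the receptor.

I would adopt the pipeline after two changes. First, trace double-labelled dendrites to their somata and require a pyramidal cell body with a dominant apical dendrite pointing toward the pia, leaving isolated processes unclassified. Second, confirm each positive receptor against neurogranin or CaMKIIα in neighbouring sections, using the same receptor antibody and protocol. Enter pyramidal expression only when both agree.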